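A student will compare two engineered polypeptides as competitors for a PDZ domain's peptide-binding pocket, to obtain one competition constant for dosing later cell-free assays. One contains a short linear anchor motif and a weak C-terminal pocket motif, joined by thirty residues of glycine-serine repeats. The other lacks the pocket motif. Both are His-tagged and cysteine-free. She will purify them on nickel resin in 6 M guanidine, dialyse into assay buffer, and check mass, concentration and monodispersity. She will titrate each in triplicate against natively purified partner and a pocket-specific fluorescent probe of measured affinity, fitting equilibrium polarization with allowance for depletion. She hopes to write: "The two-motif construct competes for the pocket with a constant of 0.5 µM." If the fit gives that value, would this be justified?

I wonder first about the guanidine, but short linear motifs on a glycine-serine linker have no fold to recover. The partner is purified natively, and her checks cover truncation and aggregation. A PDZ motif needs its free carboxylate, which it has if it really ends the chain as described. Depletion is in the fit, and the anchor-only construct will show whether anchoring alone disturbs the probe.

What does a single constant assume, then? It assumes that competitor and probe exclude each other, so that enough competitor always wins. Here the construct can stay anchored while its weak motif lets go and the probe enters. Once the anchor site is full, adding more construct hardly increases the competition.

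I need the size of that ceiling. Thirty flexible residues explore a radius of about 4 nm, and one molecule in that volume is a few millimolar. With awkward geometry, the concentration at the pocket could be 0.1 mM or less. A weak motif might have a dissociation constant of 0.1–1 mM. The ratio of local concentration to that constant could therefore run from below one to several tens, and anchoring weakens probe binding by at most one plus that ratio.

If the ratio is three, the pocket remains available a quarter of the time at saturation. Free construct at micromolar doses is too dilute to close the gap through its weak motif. The useful point is whether such a ceiling could escape the experiment she already plans. Probe that remains bound still tumbles slowly, so the titration would level off visibly above the polarization of free probe. She knows that lower limit from measuring the probe's affinity. A model of mutually exclusive binding heads towards it as competitor rises, and would fit a raised plateau poorly, with the same pattern of residuals in all three replicates.

That means I don't have to settle the linker geometry in advance, because her own curve reports on it. If the equilibrium competition model describes the data, the tethered motif is excluding the probe well enough for one constant to be useful. Her sentence also assigns that constant to the whole two-motif construct, so the anchor's contribution properly belongs in it, and this is the same material she will dose later.

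She should purify in guanidine, dialyse and titrate as planned, looking over the fitted curve as she would for any binding assay. If that fit gives 0.5 µM, her sentence is justified for this partner in this buffer.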